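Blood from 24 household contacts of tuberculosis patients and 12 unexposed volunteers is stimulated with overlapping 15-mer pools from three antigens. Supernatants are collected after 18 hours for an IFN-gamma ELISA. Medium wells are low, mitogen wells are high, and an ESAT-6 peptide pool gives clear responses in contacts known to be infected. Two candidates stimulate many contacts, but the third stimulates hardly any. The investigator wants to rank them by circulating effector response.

**1. When can peptide pools give misleading negatives?**

They can fail in week-long whole blood cultures, probably because they degrade before the response develops. Recombinant protein is preferable there. Support for this is thin and inconsistent, so anyone using long cultures should compare both formats.

**2. Does that concern apply here?**

No. These cultures ended at 18 hours, when peptides work well, and the ESAT-6 pool confirms it.

**3. How should the investigator proceed?**

She should subtract each donor's background, set thresholds using the unexposed volunteers and rank the pools as usual. The third elicits the weakest effector response.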